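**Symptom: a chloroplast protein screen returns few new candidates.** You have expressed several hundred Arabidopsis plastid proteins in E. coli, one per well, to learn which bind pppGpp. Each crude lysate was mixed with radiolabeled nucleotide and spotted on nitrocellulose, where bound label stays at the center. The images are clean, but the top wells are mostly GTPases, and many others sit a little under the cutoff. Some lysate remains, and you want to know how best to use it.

The usual first response is to repeat the best wells and challenge them with unlabeled GTP. That sorts existing hits but cannot recover a protein that never qualified. Host GTP-binding proteins capture pppGpp in every lysate, and overexpressed ones can inflate a plate's standard deviation enough to hide a selective binder. GTP competes for those sites, so **rescreen every well with it, including the apparent negatives.**

1. Try empty vector, a known selective binder and a GTPase with and without 100 µM GTP. Background and GTPase signal should fall while the selective binder stays distinct. Otherwise, titrate GTP.
2. Set aside lysate to complete both conditions across the collection before doing any repeats.
3. Combine 10 µL lysate with 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. Leave for 10 minutes at room temperature, spot about 2 µL and image.
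4. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
5. For each plate and condition, compute Z = (fraction bound − plate mean)/plate standard deviation, leaving out added controls.
6. Keep wells above 2.5 in either condition. Those that persist or emerge with GTP may be selective. Those that vanish probably bind both nucleotides and may still be real targets.
7. Look at raw fractions, since a narrower spread alone raises Z. Confirm candidates with purified-protein binding curves and unlabeled competitors.

Evidence for the gain is thin, and the background explanation has not been tested separately, so judge the fix by whether newly emerging hits confirm. Expect less help if your background is already low. The 100 µM dose is a working value, and withstanding it does not establish selectivity at millimolar GTP.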